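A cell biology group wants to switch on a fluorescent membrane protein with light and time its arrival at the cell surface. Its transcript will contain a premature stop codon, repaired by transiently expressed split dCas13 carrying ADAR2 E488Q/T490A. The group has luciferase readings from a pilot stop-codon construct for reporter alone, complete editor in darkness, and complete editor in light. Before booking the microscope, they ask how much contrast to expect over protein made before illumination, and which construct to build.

Most people would divide the light reading by the reporter-only reading, then count on a shorter guide to remove any dark signal. Following where the protein comes from shows why both moves fall short.

Let R be the reporter's baseline. Adding the deaminase-bearing half gives A = R + e, where e is guide-independent editing. This term exists because light controls recruitment while the enzyme stays active, presumably acting on folded regions of the transcript. Adding the targeting guide gives G = A + g. Adding the second half in darkness gives D = G + s, where s reflects reassembly. Illumination gives L.

The cells start at D, so the available contrast is L/D. Approximately,

D = R + e + g + s.

Eliminating g only lowers D to D − g. With overexpressed hyperactive deaminase, e tends to dominate and g is slight, so most of the premature protein would remain.

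Measure all five conditions at matched deaminase expression, normalized to a control luciferase on the reporter plasmid. Solve e = A−R, g = G−A and s = D−G, remembering that components can interact. Check G with a non-targeting guide, and check A with the deaminase on an unrelated protein.

If e/(D−R) is large, choose the construct by comparing wild-type and hyperactive deaminases. E488Q/T490A tends to raise both L and D, so take the best L/D that yields enough protein to image. Reduced expression is also worth testing. A substantial g calls for guide redesign, and a substantial s calls for another split site or dimerizer.

Then tile spacers and mismatch positions in both states, including 50-nucleotide spacers, which can edit better than short ones. Confirm by RT-PCR sequencing, dividing the guanosine peak by the summed adenosine and guanosine peaks.

This ranking rests on one overexpressed reporter, so repeat the measurements on the membrane protein transcript before promising a contrast.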